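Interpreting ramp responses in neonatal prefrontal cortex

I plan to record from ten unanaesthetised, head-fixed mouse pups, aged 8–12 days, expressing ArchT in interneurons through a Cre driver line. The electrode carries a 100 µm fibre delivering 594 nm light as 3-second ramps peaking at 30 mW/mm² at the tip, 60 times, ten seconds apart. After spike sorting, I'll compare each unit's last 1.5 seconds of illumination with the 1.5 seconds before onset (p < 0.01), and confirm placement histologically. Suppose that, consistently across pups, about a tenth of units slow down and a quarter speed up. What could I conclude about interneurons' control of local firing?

I start from the fact that optogenetic silencing was developed largely in mature tissue, where it relies on adequate opsin expression, an effective silencing current and tolerance of light. ArchT pumps protons outward, so it hyperpolarises cells regardless of their immature chloride gradient. By 8–12 days, cortical firing is also fairly continuous, and consistent slowing in a tenth of units suggests that expression is adequate.

Could the light itself be responsible in such a small brain? A 100 µm fibre has an area of about 0.008 mm², so the peak power is only 0.24 mW. With brief ramps at 594 nm, I estimate warming of roughly a tenth of a degree or less. Changing firing this widely would probably take at least several times that. Opsin-negative littermates would confirm this, but heating is an unlikely explanation. Both responding groups also far exceed the roughly 1% expected by chance.

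I would conclude that the targeted interneurons already exert net inhibition on local firing at 8–12 days. The slowed units are probably mostly ArchT-expressing interneurons, and the faster ones are disinhibited neighbours. The quarter reflects detectable network responses, including indirect ones, so I would not read it as the fraction receiving direct inhibitory connections.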